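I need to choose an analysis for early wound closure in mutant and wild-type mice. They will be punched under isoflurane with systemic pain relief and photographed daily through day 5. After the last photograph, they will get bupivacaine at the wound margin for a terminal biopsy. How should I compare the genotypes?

The bupivacaine catches my eye, because an active agent given to every group can drag the controls towards the mutants. Injected before wounding, it can delay closure for days and hide a real genotype difference, even with the final closure day unchanged. The evidence is mixed, but with that schedule I would check a null result without it.

To do any of this, though, the drug has to be there before the measurement. Mine goes in once all the photographs are taken, so it cannot affect the curves and I need no extra arms. I'll divide each area by its starting value, calculate the area under each mouse's curve for days 0–5, and report the genotype difference with a confidence interval.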